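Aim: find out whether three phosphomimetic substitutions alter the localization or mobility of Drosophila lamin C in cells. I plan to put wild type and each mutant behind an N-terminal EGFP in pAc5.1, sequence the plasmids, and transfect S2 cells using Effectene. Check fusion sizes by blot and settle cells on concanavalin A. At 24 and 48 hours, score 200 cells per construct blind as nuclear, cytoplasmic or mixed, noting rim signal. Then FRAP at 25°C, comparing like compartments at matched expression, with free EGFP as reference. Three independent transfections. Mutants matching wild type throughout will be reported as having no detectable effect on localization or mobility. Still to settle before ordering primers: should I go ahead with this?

The tag position deserves attention before primers are ordered. Many lamins undergo C-terminal CaaX processing, but Drosophila lamin C lacks that motif, and an N-terminal EGFP leaves its tail and nuclear localization signal intact in any case. The tag might influence head-to-tail assembly, although every construct carries it and wild-type rim signal will show whether incorporation is possible. The blot should expose cleavage that could otherwise masquerade as a mobile pool.

Strong expression from the actin promoter could produce aggregates or excess nucleoplasmic protein. Scoring at two times helps reveal effects of accumulation, and matching expression protects the FRAP comparison. Comparing like compartments also avoids mistaking a change in location for a change in exchange within the lamina. Wild type may recover very slowly, making further stabilization hard to detect, but phosphomimetics would more plausibly loosen assembly, and faster recovery should be readily visible.

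Endogenous lamins might recruit a mutant to the rim and conceal a mild assembly defect. S2 cells contain mainly lamin Dm0, with little lamin C, so masking by the wild-type counterpart should be limited. Any contribution from Dm0 is part of the cellular behaviour being measured. Concanavalin A spreading and imaging at 25°C both suit these cells.

Finally, an acidic residue imitates phosphate imperfectly, so an unchanged mutant would not show that phosphorylation at that site is unimportant. The proposed conclusion makes no such claim. It concerns only detectable effects of the substitutions on the two properties actually measured.

Go ahead as planned. It is reasonably likely that this design will reveal any substantial change in localization or mobility, and the remaining risk of missing a subtle effect is already covered by reporting no detectable effect under these conditions.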